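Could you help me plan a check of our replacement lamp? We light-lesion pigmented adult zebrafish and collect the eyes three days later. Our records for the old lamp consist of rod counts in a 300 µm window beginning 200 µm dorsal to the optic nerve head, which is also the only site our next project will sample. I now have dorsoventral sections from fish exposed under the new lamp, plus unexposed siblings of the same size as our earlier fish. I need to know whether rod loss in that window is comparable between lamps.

Keep the nerve as your landmark. It causes trouble when its two sides are taken to be retinal halves, because it lies ventrally and central damage can then be wrongly called dorsal. That kind of comparison needs the midpoint of the full retinal arc. You are comparing one site between lamps, and the nerve lets you find that site again.

1. Before counting, decide how large a difference in rod loss you could accept. Variation among batches lesioned with the old lamp is a useful guide.

2. Select sections through the nerve head, matching the earlier orientation, thickness, stain and imaging settings. Exclude any with folds or tears at the counting site.

3. Have someone code the slides so that you cannot tell exposed fish from controls by their labels.

4. Measure 200 µm dorsally from the same point on the nerve head used before, then mark the next 300 µm. Follow the old protocol's way of measuring along the tissue.

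5. Count rods with your existing rules, including the rule for cells touching the window's edges. Average the sections to obtain one value per fish.

6. Calculate each exposed fish's percentage loss as 100 × (1 − its count ÷ the mean control count). Use the same window in controls, and give each lamp's fish their own control group.

7. Estimate the difference in mean loss between lamps, with a confidence interval that includes variation among controls. Call the lamps comparable at this site if the interval falls within your chosen limits. If it is too wide to decide, plan further independent exposures.

Report the outcome as rod loss 200 to 500 µm dorsal to the optic nerve head, three days after exposure. That matches both your records and the needs of your next project.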